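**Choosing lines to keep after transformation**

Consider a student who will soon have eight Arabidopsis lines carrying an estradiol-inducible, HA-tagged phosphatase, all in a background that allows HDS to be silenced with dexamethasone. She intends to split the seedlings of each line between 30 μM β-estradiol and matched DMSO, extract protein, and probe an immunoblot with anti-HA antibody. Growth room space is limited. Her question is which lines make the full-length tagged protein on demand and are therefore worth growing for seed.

Her paired samples are all that this question requires. She should load equal amounts of protein, place each line's treated and untreated extracts in neighboring lanes, and confirm even transfer with a total protein stain. A useful line gives a band of the predicted size after induction and little or none with solvent.

The same two treatments would be inadequate for asking whether the phosphatase changes the stress response. Estradiol on its own weakens the induction of BiP3 and spliced bZIP60 when HDS silencing raises MEcPP. An experiment on those markers therefore includes the stressed parent under both treatments and compares its response with that of the transgenic line.

The present readout, however, is the tagged protein itself. An inducible HA band of the right size is the product of the construct, and she is drawing no conclusion about stress from it. Treating the parent with and without estradiol would not alter her choice. She should run the blot as planned and collect seed from the lines with clear induction and the least leaky expression.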